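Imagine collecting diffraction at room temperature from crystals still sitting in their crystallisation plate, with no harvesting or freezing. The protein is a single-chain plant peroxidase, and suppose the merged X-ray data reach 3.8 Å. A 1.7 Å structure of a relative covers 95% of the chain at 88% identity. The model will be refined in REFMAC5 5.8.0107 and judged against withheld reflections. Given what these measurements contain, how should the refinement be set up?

Each reflection measures one Fourier amplitude of the crystal's electron density. The number of reflections falls with the cube of the resolution spacing, so 3.8 Å data supply about one eighth as many as 1.9 Å data from the same cell. Whether the crystal sits in a plate or a loop, the amplitudes alone cannot fix every atom. Restraints must supply the rest.

It is tempting to reason next that riding hydrogens come free, since their positions follow from their parent atoms. But counting parameters does not establish the effect on fit. In REFMAC5, for single-chain proteins worse than 3 Å, they usually raise R free by about half a percentage point. This is an observed behaviour whose cause is unsettled. The procedure combines it with the need for restraints.

1. Set MAKE HYDROGEN NO. This usually improves the fit to withheld reflections, although any cost in clashes or geometry remains an open question.
2. Let automatic weighting balance data against restraints, since hand-tuning usually gives slightly higher R free. Add TWIN if the data are twinned.
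3. Borrow the missing detail from a high-resolution homologue with at least 75% coverage and identity, preferably above 85% identity. This relative qualifies. Given several, start with the smallest sum of global and local r.m.s.d.
4. Turn its interatomic distances into restraints using ProSMART with `-restrain_all -side -sigmatype 0`.
5. Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
6. Remove the external restraints and refine the output for 20 cycles with RIDG DIST SIGM 0.01. These jelly-body restraints damp changes in the model's own local distances. Consecutive runs give the lowest R free more often than using both types together or either alone.
7. Since no protocol wins for most structures, use LORESTR to compare other available homologue sets, hydrogen-bond restraints and jelly-body restraints alone.

The best fit often does not coincide with the best geometry, so keep the peroxidase model with the lowest Q-score, which combines R free and MolProbity percentile.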